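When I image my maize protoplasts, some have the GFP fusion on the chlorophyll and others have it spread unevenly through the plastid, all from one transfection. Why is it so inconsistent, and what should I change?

My best bet is differing expression levels. Protoplasts take up very different amounts of plasmid, and an abundant fusion can aggregate or overwhelm its sorting pathway. To check, image about 30 cells at fixed, unsaturated settings and rank them by GFP brightness.

- If the uneven cells are the brightest, suspect overexpression. Try a half and a quarter of your usual DNA, and image at 8 to 12 hours as well as overnight.
- If the pattern follows chlorophyll brightness or plastid size, suspect developmental differences. Maize plastids mature from leaf base to tip, and etiolated or partly greened tissue lacks fully developed thylakoids. Use the middle of the second leaf from uniformly green seedlings of the same age.
- If the uneven cells have swollen plastids or irregular outlines, suspect damage. Use wide-bore tips, spin at about 100 g and support the coverslip with a spacer.

If you expect a thylakoid membrane protein and incubate in darkness, also split a transfection between dark and growth light for 12 hours. In Arabidopsis, darkness can leave such a protein in the stroma, though this may not hold for yours in maize. If light moves the fusion onto chlorophyll while a stromal marker stays distinct, incubate in light.

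Take short z-stacks, because one protein can look different in surface and central sections. Collect GFP at 500–530 nm and include mock cells, since chlorophyll bleed-through can make dim cells appear colocalized.

Give most weight to healthy cells with modest signal clearly above the mock. If both patterns persist there, the protein may really occupy both locations. Co-transfect a stromal mCherry marker, report each pattern's frequency across three transfections, and immunoblot soluble and membrane fractions, which will also reveal cleaved GFP.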